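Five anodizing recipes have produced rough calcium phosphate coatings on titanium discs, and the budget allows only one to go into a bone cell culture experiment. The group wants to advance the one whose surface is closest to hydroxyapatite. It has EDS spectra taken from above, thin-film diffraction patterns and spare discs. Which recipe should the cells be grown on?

Start with the signal. EDS converts counts to composition assuming a flat, uniform solid. These coatings are rough and layered, so spectra from above blend depths and may undercount phosphorus. Thus face-on Ca/P equals sectional Ca/P plus an offset, which can reach about 0.5. Because offsets differ between recipes, they do not cancel, and the winner can change.

It follows that you need flat geometry and a chosen depth. Run three line scans across each polished cross-section. Over the coating's outermost 2 µm, excluding inner titania, divide mean calcium by mean phosphorus atomic percent. Advance the recipe nearest 1.67 if diffraction agrees, since absolute accuracy is unproven.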